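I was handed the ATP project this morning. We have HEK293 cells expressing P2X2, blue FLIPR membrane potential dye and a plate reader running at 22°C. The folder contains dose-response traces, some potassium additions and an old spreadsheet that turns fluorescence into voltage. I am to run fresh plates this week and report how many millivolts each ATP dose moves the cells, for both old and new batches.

Above all, I must compare the dye's fitted apparent charge, z, with −0.7 before believing any conversion. A Nernst fit can get within about 10% of voltage clamp, but it needs K⁺ to dominate the potential, and being HEK cells doesn't guarantee that ours qualify.

To get z, I'll read baseline F0 in 4.5 mM K⁺, subtracting background throughout. Then I'll swap Na⁺ for K⁺ to reach 16, 32, 64 and 120 mM, holding dye and quencher steady, and give each plateau F about 30 seconds to settle. I'll fit ln(F/F0) against ln(K/4.5). Cells aren't Nernstian near rest, so I'll use only points above 10 mM, let the intercept float and make sure the line is straight. The slope is −z, and each batch gets its own.

If |z| is around 0.6–0.7, I'll convert the ATP traces with ΔV = (25.4 mV/|z|) × ln(1 + ΔF/F0).

If it is much lower than 0.6, I stop. Potassium may be moving our cells far less than the equation says, and I could be reporting twice the real change or more. I'd need time on someone's rig, ideally for perforated-patch clamp with fluorescence, before using it.

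If it is 1 or higher, my millivolts are probably too small. That makes me wonder about the spreadsheet. Reusing it would be easy, but if it runs Goldman-Hodgkin-Katz on assumed permeabilities, oversized Na⁺ and Cl⁻ terms could have shortened its voltage axis. In that case I'll refit the raw steps and inspect z again. Where those are missing, I'll multiply the old voltage changes by the old |z| divided by 0.7.

The benchmark itself rests on little evidence, from single cells at room temperature, and our reader's background could shift the slope. Patching would settle that too. I'll label all results as estimated changes, since I get no absolute potentials.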